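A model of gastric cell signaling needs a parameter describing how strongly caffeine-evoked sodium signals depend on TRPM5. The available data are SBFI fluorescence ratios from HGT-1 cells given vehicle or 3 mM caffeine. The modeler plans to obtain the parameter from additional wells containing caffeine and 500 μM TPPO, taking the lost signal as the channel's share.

Let caffeine add C to the ratio, while TPPO blocks fraction f and itself adds D. Assuming additivity, apparent inhibition is 1 − [(1 − f)C + D]/C = f − D/C. Here D roughly equals C, and the combination approaches 2C, so even subtracting D suggests no block. Yet TRPM5 knockdown removes most of C. Nicotine introduces a negative D, and 9-phenanthrol an optical one.

Eliminate D through qPCR-verified knockdown. With response = ratio(caffeine)/ratio(vehicle) − 1, estimate dependence as 1 − response(knockdown)/response(non-targeting). For other doses or cells, D is uncertain, so measure TPPO alone.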